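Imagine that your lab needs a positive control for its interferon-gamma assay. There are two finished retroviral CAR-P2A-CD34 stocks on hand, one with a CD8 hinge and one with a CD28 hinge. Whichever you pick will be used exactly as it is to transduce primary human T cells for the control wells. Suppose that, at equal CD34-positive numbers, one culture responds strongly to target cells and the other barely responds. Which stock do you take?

You take the one that responds. Some of you will hesitate, remembering that CD34 reports transduction and can be present when the CAR is scarce. That does happen in retrovirally transduced human T cells, with one CD8-hinge peptide CAR that is poorly expressed when linked to P2A-CD34 but works without it. It matters when you want to say that one receptor design is better than another. For that claim, you would first need to see CAR protein from each construct, for instance on a CD3ζ blot.

Now look at what this lab is choosing. It will use a finished stock, unchanged, to make cells that release interferon-gamma on meeting their targets. The comparison measures precisely that, at equal numbers of transduced cells. Perhaps the weak stock gives little receptor, or perhaps its receptor is plentiful and signals badly. It is a poor positive control in both cases, so no blot result would alter your choice, and you are drawing no conclusion about hinges.

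Label the responsive stock as your positive control and get on with the assay.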